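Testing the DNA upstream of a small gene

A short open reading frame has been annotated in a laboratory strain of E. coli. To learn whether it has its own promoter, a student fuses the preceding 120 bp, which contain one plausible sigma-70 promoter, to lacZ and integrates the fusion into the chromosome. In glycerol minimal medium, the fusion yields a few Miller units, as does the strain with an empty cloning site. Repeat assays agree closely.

Rebuild the fusion with one change, replacing the −10 element's conserved adenine at −11 with thymine. This mutant supplies the fragment's own background, which may lie below that of the empty site. A working promoter can fill that gap exactly, so even closely agreeing assays cannot establish a negative.

Grow all three strains together and calculate activity as the intact mean minus the mutant mean. A consistent loss of expression in the mutant identifies an active promoter. Without this control or transcript evidence, record weak activity as unresolved.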